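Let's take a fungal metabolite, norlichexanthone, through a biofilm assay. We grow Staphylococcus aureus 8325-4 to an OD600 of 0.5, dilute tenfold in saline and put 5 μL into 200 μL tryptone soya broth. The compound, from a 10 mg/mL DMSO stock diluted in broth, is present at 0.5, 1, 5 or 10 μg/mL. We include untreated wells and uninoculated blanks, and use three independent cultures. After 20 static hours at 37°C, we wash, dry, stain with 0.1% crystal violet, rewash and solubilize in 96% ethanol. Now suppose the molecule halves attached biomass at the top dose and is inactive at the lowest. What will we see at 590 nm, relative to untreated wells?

We can start with what else enters a treated well. The top dose is a thousandfold dilution of the stock, so it brings 0.1% DMSO that untreated wells lack. DMSO can shift staphylococcal biofilm formation, but it would have to nearly double attachment to hide our effect. At this level we expect a small shift at most, which a matched vehicle well would confirm. The saline inoculum is the same throughout.

Next, could the compound add colour or trap dye? This xanthone absorbs mainly in the ultraviolet, far from 590 nm, and we have only 2 μg per well before washing. Any residue is unlikely to bind enough crystal violet to replace half a biofilm's signal.

Finally, washing can strip loose biofilm, and 8325-4 is not an especially heavy biofilm former. However, attached biomass is what survives that wash, and a modest film helps keep staining and ethanol extraction roughly proportional to the amount present.

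After subtracting the uninoculated blanks, we should see about half the untreated absorbance at 10 μg/mL and about the untreated value at 0.5 μg/mL. The middle doses will probably lie between those, although the two endpoints don't fix the curve's shape.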